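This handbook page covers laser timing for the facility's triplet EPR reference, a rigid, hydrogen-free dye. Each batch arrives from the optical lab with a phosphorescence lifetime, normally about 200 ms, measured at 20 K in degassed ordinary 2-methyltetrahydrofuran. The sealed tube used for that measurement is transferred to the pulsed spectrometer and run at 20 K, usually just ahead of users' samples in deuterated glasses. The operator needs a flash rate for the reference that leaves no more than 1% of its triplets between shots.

1. Read the solvent and temperature on the batch sheet. These matter because a triplet decaying at only a few per second can live noticeably longer when its glass is deuterated, even if the dye contains no hydrogen. The reference stays in the same protonated solvent at the same temperature, so no such change occurs.

2. Use the phosphorescence lifetime directly. The solvent's share of the decay is already part of that number, and the glasses in other users' tubes have no bearing on it. The reference needs neither an isotope allowance nor an extra lifetime measurement.

3. Calculate the maximum rate as 1/[τ ln(100)], because an exponential decay takes about 4.6 lifetimes to reach 1%. For 200 ms, the limit is about 1.09 Hz.

4. Round down to a convenient setting and acquire the reference spectrum. At 1 Hz, about 0.7% of the triplets remain, so waiting longer would only add time.

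5. Log the rate, lifetime, solvent and temperature so that the next operator can reproduce the conditions.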